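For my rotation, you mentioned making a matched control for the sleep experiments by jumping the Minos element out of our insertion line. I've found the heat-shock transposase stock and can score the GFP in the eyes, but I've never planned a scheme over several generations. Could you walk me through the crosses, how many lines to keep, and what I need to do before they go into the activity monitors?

Cross insertion virgins to transposase males. Flip the parents after two days, then heat-shock the progeny at 37°C for an hour daily until pupation. Cross males carrying both elements to virgins with a balancer for your insertion's chromosome. Pick balanced offspring lacking both GFP and the transposase marker, cross them singly to the balancer, then intercross siblings to get homozygotes. An X insertion needs recovering through daughters.

Keep about ten lines from different fathers, sequence across the site, and retain two or three with restored gene expression. Minos often leaves a small footprint, and even a clean site can hide a lesion elsewhere in the gene, though how often is unknown. Check for normal protein if you have a good antibody, or use RT-qPCR otherwise.

Before monitoring, backcross the insertion and excisions to the same background for five generations, tracking excisions by PCR. Rear them together, then load about 32 age-matched males per genotype, discarding the first day's recording. Include the background strain to check that your excisions sleep normally.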